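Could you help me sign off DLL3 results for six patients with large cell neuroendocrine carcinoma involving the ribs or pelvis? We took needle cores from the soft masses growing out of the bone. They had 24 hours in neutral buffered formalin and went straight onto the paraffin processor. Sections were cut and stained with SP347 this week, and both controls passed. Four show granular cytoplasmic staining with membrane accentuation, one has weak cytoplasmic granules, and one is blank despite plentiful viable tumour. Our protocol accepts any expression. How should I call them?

Call five positive and one negative.

With bone lesions, I first check how the tissue was processed. A day or two in formic/hydrochloric acid can weaken real SP347 staining and produce false membrane staining, so a membranous-only result after that treatment has to be held as indeterminate. Your cores went directly from formalin to paraffin processing and were never decalcified, so that concern does not apply.

Go ahead with your normal reading. Have two readers record cytoplasmic and membranous staining and calculate each H-score as 1 × percent weak + 2 × percent moderate + 3 × percent strong cells.

The four mixed cases are positive, since membrane staining can accompany the typical cytoplasmic granules in routinely processed tumours. The weak case also meets your criterion, and its low score can be reported as it stands. The blank case is negative, given ample viable tumour, fresh sections and working controls.

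Your routine controls suit these specimens. You can release all six results without further biopsies or extra processing checks.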